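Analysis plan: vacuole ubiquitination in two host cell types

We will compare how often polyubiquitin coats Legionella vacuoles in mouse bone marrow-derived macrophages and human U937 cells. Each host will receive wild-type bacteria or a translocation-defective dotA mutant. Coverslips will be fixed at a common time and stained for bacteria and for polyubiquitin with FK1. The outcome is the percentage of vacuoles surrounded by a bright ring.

The primary analysis will use intact cells, which usually give roughly 55–80% positive wild-type vacuoles in these hosts. We will first confirm that wild type is clearly distinguishable from dotA in each host, using identical, unsaturated imaging settings. If so, we will score at least 100 vacuoles per replicate, selected independently of ubiquitin, against a threshold set from dotA.

This check is needed because FK1 also stains cytosolic polyubiquitin, which can hide rings. Laboratories disagree about whether this happens in U937 cells, so our own controls will decide.

Only if bright cytosol obscures the wild-type signal will we isolate vacuoles, treating both hosts alike. We will break cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, pellet nuclei at low speed, and spin the postnuclear supernatant onto coated coverslips before fixing and staining. A membrane marker will exclude bare bacteria. The low-background host should retain its score, and dotA should remain negative.

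Any obscured intact-cell result will be reported as "could not be reliably assessed."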